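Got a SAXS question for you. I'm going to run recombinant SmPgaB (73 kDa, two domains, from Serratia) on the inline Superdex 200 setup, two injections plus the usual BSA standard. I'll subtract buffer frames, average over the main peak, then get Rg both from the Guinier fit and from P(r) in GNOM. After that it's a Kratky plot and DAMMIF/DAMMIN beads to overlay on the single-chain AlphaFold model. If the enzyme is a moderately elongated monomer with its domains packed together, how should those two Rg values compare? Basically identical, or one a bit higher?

Both numbers estimate the same physical quantity, but they use the data differently. Guinier fits only the lowest angles with an approximation that is exact as q approaches zero. For an elongated particle, the curve bends slightly above that straight line as q increases, so a fit extending to qRg of 1.3 tends to underestimate Rg a little. GNOM uses a much wider range and takes Rg from the second moment of P(r), including the tail of long distances, so it largely avoids that bias.

Aggregation is worth considering because large particles scatter disproportionately and could stretch that tail and your bead model. However, the Superdex 200 separates large aggregates from a 73 kDa monomer immediately before measurement, and flow limits radiation damage. You would need an overlapping oligomer or material forming in the beam to shift the answer, and nothing here suggests either. A flat Rg across the peak and a linear Guinier region would confirm that. An overgenerous Dmax can also inflate the GNOM value, but the effect is small if P(r) falls smoothly to zero and Rg is stable against modest changes in Dmax.

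I'd expect close agreement, with the P(r) value a bit higher, by roughly 1–3%. For an Rg around 30 Å, that is a few tenths of an ångström up to about 1 Å, and it may fall within the fitting uncertainty. Restricting Guinier to qRg of about 1.1 should narrow the gap. That small excess is normal for an elongated monomer with packed domains and doesn't imply flexibility or aggregation.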